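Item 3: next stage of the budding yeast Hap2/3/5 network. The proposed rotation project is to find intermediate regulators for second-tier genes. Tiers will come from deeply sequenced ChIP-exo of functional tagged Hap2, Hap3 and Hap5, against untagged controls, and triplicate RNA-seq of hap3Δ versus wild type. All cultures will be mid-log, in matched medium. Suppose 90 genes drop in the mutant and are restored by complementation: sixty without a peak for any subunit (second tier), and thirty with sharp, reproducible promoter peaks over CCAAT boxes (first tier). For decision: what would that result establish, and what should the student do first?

The thirty genes combine reproducible binding, the expected CCAAT motif and dependence on Hap3, which makes them strong candidates for direct activation. The sixty share the dependence, but their place in a second tier rests only on an absent peak. A search for intermediate regulators assumes that this absence implies a transcriptional relay.

Several alternatives are already unlikely. Complementation argues against a secondary mutation, triplicates limit noise, and functional tags with sharp peaks elsewhere show that the ChIP works. Missed binding remains possible at some promoters, since three subunits of one complex share the same crosslinking limitations, although deep sequencing reduces that risk.

The larger difficulty is that the Hap complex sustains respiratory gene expression. A deletion strain has spent many generations with altered mitochondrial metabolism and, depending on the carbon source, slower growth. Matching the medium and harvesting at mid-log do not match that internal state. Genes could fall in response to changed energy, haem or redox conditions without any Hap-controlled transcription factor lying between. Complementation would restore those genes too, because it restores the physiology. A student could therefore spend the rotation seeking a relay that does not exist.

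Timing helps separate these explanations. After rapid removal of Hap3, directly controlled genes should lose transcription almost at once, whether or not a peak was detected. Relay targets should follow the decline of their regulator, while consequences of respiratory failure should generally emerge later, as existing mitochondrial proteins are diluted. Measuring newly made RNA prevents differences in transcript stability from imitating tiers.

The result would thus establish thirty probable direct targets and sixty Hap3-dependent genes of unknown mechanism. The student should first run a Hap3 degron time course with nascent RNA measurements, alongside an identically treated strain lacking the degron. Genes falling with the thirty should be treated as possible missed direct targets, and those changing only after generations should be set aside as probably physiological. Only a group falling after a short lag would justify starting the search for intermediates.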